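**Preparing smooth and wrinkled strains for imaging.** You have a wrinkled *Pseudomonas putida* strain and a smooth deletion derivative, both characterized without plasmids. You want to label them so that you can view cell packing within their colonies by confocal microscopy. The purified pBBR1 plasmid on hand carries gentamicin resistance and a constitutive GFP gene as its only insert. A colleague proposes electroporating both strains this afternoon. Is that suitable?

The only insert is GFP, so this plasmid supplies a label, and the difference in morphology already exists without it. Go ahead and electroporate.

Delivery becomes a concern when a pBBR1 plasmid carries the diguanylate cyclase gene rup4959. According to one laboratory, electroporation rearranged such constructs while conjugation did not. Lost cyclase activity could then make a mutant appear unable to wrinkle, which justifies triparental mating, extensive colony scoring, and curing and reintroduction. Your experiment does not depend on a plasmid-borne cyclase, and a failed label would be evident as missing fluorescence.

Wash the cells in 300 mM sucrose, add the plasmid, and pulse with your usual *Pseudomonas* settings. Let them recover in LB at 30°C for one to two hours, then plate on gentamicin alongside a control given no DNA. Restreak a few transformants from each strain. Check that they fluoresce and resemble their unlabeled parent in growth and colony shape, as you would with any reporter, and proceed to imaging.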